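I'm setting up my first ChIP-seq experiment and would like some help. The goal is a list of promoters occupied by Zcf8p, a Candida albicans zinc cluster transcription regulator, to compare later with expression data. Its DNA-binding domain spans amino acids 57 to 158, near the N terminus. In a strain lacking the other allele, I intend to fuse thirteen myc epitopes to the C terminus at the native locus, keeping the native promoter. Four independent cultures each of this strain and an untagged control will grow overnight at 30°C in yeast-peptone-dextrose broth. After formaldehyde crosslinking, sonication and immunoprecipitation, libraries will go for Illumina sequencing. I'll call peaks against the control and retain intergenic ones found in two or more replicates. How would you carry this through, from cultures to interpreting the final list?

This design should give you a credible list of promoters occupied by Zcf8p. The tag could mislead you if it disrupted binding, especially as the fusion is the only copy. However, it sits at the opposite end from the DNA-binding domain, and expression stays under native control. C-terminal tags can alter activation by zinc cluster proteins, but are unlikely to change which sequences they recognise, so I would keep your construct.

Confirm the junctions by sequencing and the full-length protein by anti-myc blot. Harvest all eight cultures at matched times and densities, and use those same conditions for your expression data. Crosslink in 1% formaldehyde for about 15 minutes, quench with 125 mM glycine and wash in cold buffer. Break the cells by bead beating with protease inhibitors, checking lysis under the microscope, then sonicate to roughly 200 to 500 bp.

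Save some input, and immunoprecipitate equal amounts of chromatin, handling tagged and untagged samples together. Wash, elute, reverse crosslinks at 65°C, treat with RNase and proteinase K, and purify the DNA. Roughly 10 million reads per library is ample.

Align to one haplotype of the reference genome, so that allelic reads are not discarded as multimappers. Call peaks for each replicate with MACS2 against the untagged control, using a genome size of about 14 Mb and q below 0.05. Apply your intergenic and replicate filters, rank by enrichment and replicate support, and inspect the tracks. Assign peaks to genes whose starts face the interval, keeping both genes at divergent promoters. Search around summits for a motif, which may contain CGG triplets, and confirm several sites by ChIP-qPCR.

You can read the final list as promoters occupied in overnight YPD culture. Those whose genes also change expression when ZCF8 is deleted are your best candidates for direct regulation.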